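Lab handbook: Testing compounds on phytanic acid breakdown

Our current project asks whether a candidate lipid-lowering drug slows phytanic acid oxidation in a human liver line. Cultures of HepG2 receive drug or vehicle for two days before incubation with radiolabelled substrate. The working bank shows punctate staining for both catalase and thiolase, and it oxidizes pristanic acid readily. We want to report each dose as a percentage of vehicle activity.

These are HepG2 cells with punctate thiolase, so the ordinary vehicle comparison is appropriate. Trouble arises in the SV40 large T-immortalized IHH line, which lacks the PTS2 import receptor PEX7 and has deficient α-oxidation and plasmalogens despite normal catalase import and β-oxidation. Thiolase needs that same receptor, and its puncta show that the route works in our bank. Proceed as usual.

1. Seed replicate cultures at equal density, because differences in confluence can change metabolic rates.
2. Apply drug or vehicle for two days, keeping the solvent concentration constant so that solvent effects are shared. Check viability in parallel, since dying cells oxidize less substrate.
3. Add the same amount of labelled phytanic acid to each culture and to cell-free blanks. The blanks measure signal that arises without metabolism.
4. Incubate for a fixed time within the assay's linear range, so that accumulated product reflects the rate.
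5. Stop the reactions, collect and count the labelled products, and subtract the blank. Convert to pmol using the substrate's specific activity, which makes different substrate batches comparable.
6. Divide by incubation hours and mg of cell protein to correct for differences in time and cell mass.
7. Assay labelled pristanic acid in matching cultures. This β-oxidation measurement helps distinguish a selective effect on α-oxidation from a wider disturbance.
8. Calculate 100 × treated rate / vehicle rate for each dose. Repeat on separate days and report the mean and spread, because wells from one plating do not capture variation between experiments.

No change of cell line or further import testing is needed before starting.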